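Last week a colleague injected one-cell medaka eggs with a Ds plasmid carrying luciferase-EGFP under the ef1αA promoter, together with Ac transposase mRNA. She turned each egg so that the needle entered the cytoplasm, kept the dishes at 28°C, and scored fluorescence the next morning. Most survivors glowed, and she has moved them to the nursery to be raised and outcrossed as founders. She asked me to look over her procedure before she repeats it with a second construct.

The choice worth reviewing is the injection site, because this same mixture is sometimes better placed in the yolk. That applies when eggs will be homogenized whole at one day and the aim is as much protein as possible. Such a lysate collects protein made outside the embryo too, and an ef1αA plasmid delivered to the yolk gives roughly three and a half times the activity, with somewhat lower survival.

Her eggs, however, are being raised as founders. The construct has to integrate in cells that will form the germline, and material passes poorly from medaka yolk into the embryo. A brightly glowing yolk would do nothing for transmission, so her cytoplasmic injections were correct.

She should treat the second construct the same way. She should orient each one-cell egg, inject its cytoplasm, and keep healthy embryos that fluoresce in the body itself. Once they mature, she should outcross them and screen the offspring, since a fluorescent founder does not always transmit. I recommend no change.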